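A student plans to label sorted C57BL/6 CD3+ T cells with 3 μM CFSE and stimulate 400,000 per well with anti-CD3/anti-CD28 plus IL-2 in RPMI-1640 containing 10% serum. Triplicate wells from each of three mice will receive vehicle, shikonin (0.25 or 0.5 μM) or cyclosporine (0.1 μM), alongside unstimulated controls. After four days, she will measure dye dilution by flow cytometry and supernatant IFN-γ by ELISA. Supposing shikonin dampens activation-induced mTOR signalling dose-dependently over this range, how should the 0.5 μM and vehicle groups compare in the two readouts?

The obvious expectation is less division and less IFN-γ with 0.5 μM shikonin. Signals from CD3, CD28 and the IL-2 receptor converge on mTOR, which supports the growth, glycolysis and protein synthesis needed for proliferation and effector function. Added IL-2 should not fully rescue the cells, because it acts partly through the same pathway.

Shikonin can also kill cells, so could death be mistaken for suppression? It would have to remove a substantial share of the culture at 0.5 μM. Marked killing is more typical of roughly micromolar concentrations and above, and 10% serum lowers the free concentration of this lipophilic compound, although the margin is not wide enough to exclude some loss. Any such loss would lower IFN-γ further, so it would not reverse the comparison. CFSE dilution is also read cell by cell within the live gate, where fewer cells do not in themselves mean fewer divisions. The usual viability stain and event counts would make extensive killing obvious. Death could thus affect the size of the cytokine drop, but reduced mTOR signalling predicts both effects without it.

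The straightforward expectation holds. Vehicle cells should be mostly CFSE-dim, with several division peaks by day four. At 0.5 μM, more live cells should remain CFSE-bright or in early generations, and supernatant IFN-γ should be lower, reflecting both fewer effector cells and less output per cell. The 0.25 μM group should fall in between.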